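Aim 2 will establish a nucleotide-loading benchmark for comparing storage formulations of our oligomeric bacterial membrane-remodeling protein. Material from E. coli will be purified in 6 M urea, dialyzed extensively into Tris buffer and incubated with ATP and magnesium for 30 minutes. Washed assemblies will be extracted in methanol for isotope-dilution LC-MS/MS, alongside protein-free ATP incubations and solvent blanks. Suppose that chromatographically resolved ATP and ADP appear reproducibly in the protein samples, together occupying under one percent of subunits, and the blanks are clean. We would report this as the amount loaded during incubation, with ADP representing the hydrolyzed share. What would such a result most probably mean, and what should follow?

The occupancy is what catches my attention. Under one percent means fewer than one nucleotide per hundred subunits, so a tiny, unusual fraction of the protein could account for everything. Clean blanks argue against solvent contamination and protein-independent carryover, and chromatographic separation rules out ADP formed from ATP in the ion source. The nucleotides probably do travel with the protein, but none of those controls tells me when they arrived.

The protein was made in cytoplasm containing millimolar ATP and substantial ADP, where it spent hours, compared with thirty minutes in the assay. Calling the signal newly loaded assumes that purification removed essentially all of that earlier nucleotide. If the sites started well occupied, even 99% removal would leave enough to explain the result. For a 30 kDa subunit, 100 micrograms is about three nanomoles, so half a percent is around 15 picomoles, readily detected by this method.

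Can urea and dialysis guarantee better removal? Oligomeric membrane-remodeling proteins can retain structure in 6 M urea, and a few resistant assemblies would suffice. Dialysis removes only nucleotide that dissociates. Moreover, the final washes select for slowly exchanging material, while freshly bound ATP in accessible sites may be lost. The ADP could likewise be inherited, or come from the ATP stock, so it does not establish hydrolysis during incubation.

I think the result would most probably represent nucleotide carried through from E. coli, although a little new loading remains possible. I would withhold the benchmark and first extract the same protein batch after an identical incubation without ATP. I would also run the loading reaction with carbon-13-labeled ATP, distinct in mass from the internal standards. Similar amounts without added ATP would confirm carryover, and only labeled nucleotide should count as loaded. If almost none appears, Aim 2 needs a different measure for comparing formulations.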